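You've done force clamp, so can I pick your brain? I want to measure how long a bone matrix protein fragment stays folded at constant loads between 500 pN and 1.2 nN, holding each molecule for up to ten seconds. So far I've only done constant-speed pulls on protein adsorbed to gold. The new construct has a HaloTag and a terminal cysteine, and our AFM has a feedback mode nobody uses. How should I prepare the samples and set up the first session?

I'd anchor the HaloTag covalently to glass and pick up the cysteine with a gold-coated tip. Adsorption rarely holds these loads for seconds, and even covalent tethers may fail early at 1.2 nN, so begin at the low end.

For the samples, aminosilanise clean coverslips, cure them, and couple the succinimidyl ester HaloTag ligand at about 1 mM for a few hours, then rinse. This avoids a maleimide link, which can fail under sustained load. If you must use maleimide, hydrolyse the adduct overnight at pH 8.5 to 9 after coupling. Reduce the terminal cysteine gently, sparing any native disulfides, and desalt. Incubate 0.1 to 1 µM protein for an hour, rinse well, and measure in thiol-free HEPES saline with calcium controlled, since it stabilises many bone proteins.

For the first session:

- Use a lever of about 50 to 100 pN/nm, allow an hour for drift to settle, and calibrate its sensitivity and spring constant.
- Start with constant-speed pulls, using about a second of contact at 0.5 to 1 nN. Identify the HaloTag and fragment length increments and the detachment force. If the fragment unfolds well below 500 pN, lower your clamp range.
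- Tune the feedback against the surface, raising the gain until it rings and then backing off. Recheck on a tether, aiming for settling within about 10 ms.
- Hold briefly at 100 to 200 pN, then step to 500 pN for ten seconds. HaloTag should unfold before or during that jump, giving your fingerprint. Time the fragment's step from when the force settles.
- Check zero force after every detachment, and leave enough piezo travel for full unfolding.

Eventually, aim for 50 to 100 events at each of four or five forces. Keep fingerprinted traces that detach or time out while still folded as censored observations, because discarding them biases lifetimes short.

If gold attachments fail too soon, switch to a silicon nitride tip with amide-based attachment, or extract rates from force ramps.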